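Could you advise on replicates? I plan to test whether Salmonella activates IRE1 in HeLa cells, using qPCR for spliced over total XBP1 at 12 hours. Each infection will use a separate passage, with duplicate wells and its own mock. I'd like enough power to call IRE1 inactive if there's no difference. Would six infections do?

Your negative would rest on a single downstream product. If activity can occur without that product, replication only makes the wrong answer more precise. Some RNA-cutting Cas13d enzymes, for example, look harmless by ribosomal RNA breakage while disturbing many genes.

Here the product needs the ligase RTCB as well as IRE1. Infection can lower RTCB, which may explain why phosphorylated IRE1 can signal to JNK without extra splicing. All six replicates could be false negatives. Results vary among labs, so test this locally.

No number of flat splicing results proves IRE1 inactive. Pilot phospho-Ser724/total IRE1 blots against matched mocks at 1, 4, 8 and 24 hours, using phosphatase inhibitors, and include RTCB and phospho/total JNK. Choose your replicate number from that variation, and score signalling apart from splicing.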